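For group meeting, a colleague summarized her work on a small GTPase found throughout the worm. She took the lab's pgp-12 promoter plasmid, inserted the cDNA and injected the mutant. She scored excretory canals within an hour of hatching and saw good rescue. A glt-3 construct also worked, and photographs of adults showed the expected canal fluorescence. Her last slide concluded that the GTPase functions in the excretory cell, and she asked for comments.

The canals were scored at hatching, but expression was photographed in adults. The rescue happened in the embryo, where reporters for both pgp-12 and glt-3 also appear in other tissues. Agreement between these promoters therefore leaves an outside contribution possible. That embryonic expression has only been described qualitatively, so the size of the risk is unknown.

Her first job is to image whole embryos through canal formation, using the same fragments at comparable copy number. If expression is broader, she should move the cDNA behind the 785 bp T28H11.8 promoter, which is detectably active only in the excretory cell from the threefold stage. Success would support autonomy, whereas failure might merely reflect late onset.

To test necessity, she could drive ZIF-1 from that promoter in a strain whose endogenous GTPase carries ZF1, checking for loss in that cell alone. Early somatic cells have their own ZIF-1 activity, so tagged animals lacking the driver must hatch and form normal canals. An early requirement for the GTPase would call for zif-1(gk117).

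For now, her slide should say "consistent with excretory cell function."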